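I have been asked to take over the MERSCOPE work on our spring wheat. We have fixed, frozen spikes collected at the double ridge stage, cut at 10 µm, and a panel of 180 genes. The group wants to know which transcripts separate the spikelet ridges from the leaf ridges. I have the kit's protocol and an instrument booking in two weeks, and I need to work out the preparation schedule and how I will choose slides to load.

A hasty reading of the protocol would have me reject good slides for not turning transparent. Young wheat spikes can stay visible and still give good data, probably because protease and detergent leave their cell walls intact. What competes with the transcripts is background fluorescence, so I will watch that.

Before hybridization, I will photograph autofluorescence at 10× in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and photograph it again at the same settings. Bright sections get the longer times.

After hybridization and gel embedding, I will give them one day in clearing buffer with proteinase K at 47 °C. They can then wait one to four days at 37 °C in buffer without enzyme. Visible tissue will not earn a second digestion.

On the booked morning, I will recheck background, bleach 3 more hours if it is high, and stain with DAPI and PolyT. If staining worked, background has fallen and nuclei stand out, I load. There is no established cutoff, so I will keep the photographs to compare with my first decoded runs.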